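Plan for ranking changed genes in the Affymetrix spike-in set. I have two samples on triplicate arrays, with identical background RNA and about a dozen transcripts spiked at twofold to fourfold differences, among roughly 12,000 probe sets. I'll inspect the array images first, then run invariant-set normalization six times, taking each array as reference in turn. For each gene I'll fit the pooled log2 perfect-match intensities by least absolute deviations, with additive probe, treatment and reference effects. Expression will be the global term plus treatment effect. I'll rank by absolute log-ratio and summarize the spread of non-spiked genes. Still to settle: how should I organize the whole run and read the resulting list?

Your processing could in principle flatten real changes along with noise. However, a dozen spikes are only about 0.1% of the probe sets, far too few to steer the normalization curves. Least absolute deviations discounts isolated aberrant probes, whereas a genuine spike shifts most of its probes across all three replicates, so the treatment effect retains it.

The labelled RNA and probe surface also do more than report their intended targets. Nonspecific binding adds background to perfect-match intensities, compressing weak ratios, and spikes can cross-hybridize with related probes. This may hide the faintest spikes or promote a few bystanders, but it is unlikely to disrupt most of the ranking.

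Go ahead as planned. Inspect the images, normalize against each reference, take logs, pool and fit each gene, then rank by the absolute difference between treatment effects. The six normalized versions still represent only three arrays per sample. Expect most spikes at or near the top, with log2 ratios somewhat below the nominal magnitudes of 1–2, and non-spiked genes clustered around zero. Report the spike ranks alongside the median, interquartile range and extreme percentiles of the non-spiked ratios, and check any high-ranking bystanders for sequence similarity to a spike.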